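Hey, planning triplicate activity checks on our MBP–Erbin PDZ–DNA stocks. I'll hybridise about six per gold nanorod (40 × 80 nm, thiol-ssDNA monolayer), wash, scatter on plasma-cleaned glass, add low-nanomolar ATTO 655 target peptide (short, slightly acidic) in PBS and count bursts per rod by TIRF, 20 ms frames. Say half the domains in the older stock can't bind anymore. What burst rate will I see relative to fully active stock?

Let's start with what sets the rate: active domains per rod, times the association rate constant, times peptide concentration, times the fraction of events we detect. With a rough PDZ on-rate of one to ten million per molar per second, six domains and 3 nM peptide, we get one arrival every 5 to 50 seconds. Typical PDZ dwell times are much shorter than that, so bursts should rarely overlap. We will miss some brief events at 20 ms, but the same fraction in both stocks.

Burst counting usually relies on a passivated surface that ignores the probe, whereas we have gold, DNA and bare glass. Could sticking supply a background? If it equalled the fresh stock's specific rate, our ratio would rise from 0.5 to 0.75. But the thiol-DNA covers the gold, and both DNA and cleaned glass are negatively charged. A short, acidic peptide with a roughly neutral dye has little reason to stick at nanomolar concentration in PBS. Freely diffusing peptide crosses the enhanced field in microseconds, too quickly to resemble binding.

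Counting on flat glass also assumes that all sites are equally visible, and on a rod they aren't, because dyes near the tips are enhanced most. That broadens the spread between rods, but dead and active domains carry the same DNA and should occupy the same range of positions, so it cancels in the mean. We just need to locate rods by their own luminescence or scattering, so that silent ones stay in the average.

So we should see about half the mean burst rate of the fully active stock, reflecting about three working domains per rod instead of six, with unchanged burst durations and brightness. We should keep loading, peptide concentration and illumination matched, and a DNA-only rod sample will give us the small background to subtract.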